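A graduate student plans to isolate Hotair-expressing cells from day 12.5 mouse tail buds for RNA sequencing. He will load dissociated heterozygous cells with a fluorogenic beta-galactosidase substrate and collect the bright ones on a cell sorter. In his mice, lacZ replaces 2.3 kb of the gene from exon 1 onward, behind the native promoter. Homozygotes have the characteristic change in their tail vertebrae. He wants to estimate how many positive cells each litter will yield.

**1. Which detail most affects the expected yield?**

The replacement begins in exon 1 and removes almost the whole gene. This Hotair design is known to fail as a reporter, so he should expect few or no specifically bright cells. The allele that marks the tail bud and genital tubercle is a 0.43 kb replacement beginning in exon 2. A sorter depends on the same enzyme as an X-gal stain, so he cannot count on a change of detector to rescue the signal.

**2. Why are the promoter and phenotype insufficient reassurance, and what would test the line?**

Disrupting a gene and expressing a cassette are separate achievements. Both alleles keep the promoter and change the vertebrae, but only one reports. The larger deletion may remove regulatory or splicing elements, though this is untested.

He should confirm his breakpoints and identify the allele behind any image he is relying on. Before booking the sorter, he should stain about five day 12.5 heterozygotes with X-gal for up to 24 hours, alongside wild-type littermates and a proven lacZ line, allowing "no specific signal" as a result. He should also assay Hotair RNA in stage-matched wild types. Blank heterozygotes with a working control and detectable RNA point to the allele. If RNA is undetectable as well, he should try other ages or inducing conditions.

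**3. Which mice should he use?**

He should sort from the exon 2 line, setting gates with wild-type cells, and keep the large deletion for phenotyping. In situ hybridization can locate the cells meanwhile.

For a new reporter, he should preferably spare exon 1 and intron 1, especially if a neighbor may share the promoter, and provide a start codon and Kozak consensus. Because spared RNA might function, he should compare its phenotype with a full deletion's. This precaution rests on one locus, and validated exon 1 reporters elsewhere remain usable.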